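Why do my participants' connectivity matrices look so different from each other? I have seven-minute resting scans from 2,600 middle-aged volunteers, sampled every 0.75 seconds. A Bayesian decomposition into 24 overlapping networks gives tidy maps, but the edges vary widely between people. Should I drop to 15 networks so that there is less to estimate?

Raise the dimensionality to 100–150 using stochastic PROFUMO (sPROFUMO). Each of your networks probably blends several distinct signals into a single time course, generating false edges. A bigger fit keeps those networks and gives their subcomponents overlapping modes of their own. With thousands of volunteers, matrices typically become sparser and much more alike, even at seven minutes.

Verify that the additions are neither empty nor artefacts. Classic PROFUMO sometimes retains only about 40 modes, and upgrading may be insufficient. Remember, too, that greater similarity does not prove greater accuracy.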